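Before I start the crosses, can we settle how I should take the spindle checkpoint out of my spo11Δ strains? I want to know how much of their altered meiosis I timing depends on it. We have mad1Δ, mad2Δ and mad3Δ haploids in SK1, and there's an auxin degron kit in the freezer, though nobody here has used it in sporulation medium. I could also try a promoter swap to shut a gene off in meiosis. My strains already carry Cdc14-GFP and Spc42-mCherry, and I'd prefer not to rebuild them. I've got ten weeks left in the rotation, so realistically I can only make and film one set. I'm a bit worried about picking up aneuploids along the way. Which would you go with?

I'd use mad3Δ. It removes the checkpoint delay with the least disturbance to meiosis I segregation. Mad1 and Mad2 also help chromosomes orient properly, so deleting them complicates the timing and raises the aneuploidy risk. mad3Δ also lets you keep Cdc14-GFP as your anaphase marker, whereas mad1Δ and mad2Δ cells can release Cdc14 before anaphase I. A degron or CLB2 promoter swap is useful if the deletion causes trouble during growth, but building and validating either would eat much of your ten weeks.

Cross mad3Δ to a marked spo11Δ haploid, keeping SPO11 heterozygous so that the spores are viable. Dissect about 40 tetrads, and more if needed, since any one combination of four unlinked loci appears in only one spore in sixteen. Recover both mating types and make wild-type, spo11Δ, mad3Δ and spo11Δ mad3Δ diploids with matching reporter copy numbers. The mad3Δ single is essential because it may shorten meiosis I by itself.

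To limit aneuploids, pick normal-sized colonies from four-spore-viable tetrads with 2:2 marker segregation, confirm by PCR and freeze immediately. Keep two independent diploids per genotype. Allow about four weeks for construction, leaving time for three imaging nights and a repeat.

Film all four genotypes together every five minutes, scoring pole separation to Cdc14 release. Spindle length alone misleads in spo11Δ, where spindles can elongate before true anaphase. If the spo11Δ timing difference disappears in the mad3Δ background, it depends on the checkpoint, and whatever remains is Mad3-independent.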